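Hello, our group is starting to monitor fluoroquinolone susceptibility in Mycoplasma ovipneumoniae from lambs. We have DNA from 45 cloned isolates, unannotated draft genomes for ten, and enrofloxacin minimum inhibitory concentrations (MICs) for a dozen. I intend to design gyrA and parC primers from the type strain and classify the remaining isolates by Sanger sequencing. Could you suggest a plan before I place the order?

Type-strain primers are the customary choice, but they can miss divergent gene copies. In Japanese M. bovirhinis, a second homolog, parC′, is common and often carries the only Ser80 change while parC reads as wild type. Low susceptibility there tracks a GyrA Ser83 change plus a Ser80 change in either homolog.

Your species may differ, so first search your drafts with ParC using tblastn and genetic code 4, keeping divergent hits. Amplify gyrA and each parC homolog separately, and check any prediction rule against your MICs. Sequence the genomes of isolates with unexplained high values.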